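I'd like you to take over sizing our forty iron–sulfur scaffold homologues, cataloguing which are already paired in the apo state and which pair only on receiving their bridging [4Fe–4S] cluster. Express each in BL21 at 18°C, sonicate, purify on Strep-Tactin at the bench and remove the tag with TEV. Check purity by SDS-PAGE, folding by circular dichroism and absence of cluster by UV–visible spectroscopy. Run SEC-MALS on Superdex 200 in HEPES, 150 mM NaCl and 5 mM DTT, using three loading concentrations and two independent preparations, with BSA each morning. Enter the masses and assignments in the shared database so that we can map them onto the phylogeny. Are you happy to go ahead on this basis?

The catalogue needs two facts about each protein, its size without the cluster and its size with it, so I am checking which states would reach the detector. Exposed bridging [4Fe–4S] clusters often decay in air within minutes to hours, whereas bench purification and TEV cleavage take roughly a day. Overexpression may also outrun cluster assembly. That suits the apo measurement, but nothing restores the cluster. A monomer that pairs on loading would look identical to one that never pairs.

I also wonder whether cluster-free means metal-free. Cysteines that bridge a cluster can instead share a zinc ion, which UV–visible spectroscopy would not reveal. A 20 µM protein sample needs only 10 µM zinc to pair completely. Rich medium contains roughly 10 µmol per litre, against perhaps 1 µmol of expressed protein, so the supply is ample. DTT binds zinc, but even at 5 mM it may not strip a tight four-cysteine site. Such a dimer could be pure, folded and reproducible, yet wrongly entered as apo.

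Disulfide pairing concerns me less, because fresh 5 mM DTT exceeds the protein thiols by roughly fiftyfold or more. The column's roughly tenfold dilution could separate weak dimers, but three loading concentrations should expose exchange within the measured range. MALS also avoids mistaking an elongated monomer for a dimer.

I would go ahead with two changes. First, I would treat the preparations with EDTA under reducing conditions, confirming by elemental analysis that apparent apo dimers lack zinc and iron. Second, I would reconstitute the apo monomers anaerobically, verify cluster loading and repeat SEC-MALS without oxygen, leaving any that fail to load unassigned. I am unsure how often zinc would intrude, but very confident that apo masses alone risk putting unsupported cluster-dependent assignments on the phylogeny.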